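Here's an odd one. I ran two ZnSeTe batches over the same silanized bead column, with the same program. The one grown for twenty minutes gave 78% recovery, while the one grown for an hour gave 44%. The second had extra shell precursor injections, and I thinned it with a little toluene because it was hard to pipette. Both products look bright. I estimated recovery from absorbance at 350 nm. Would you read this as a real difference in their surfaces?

Not yet. My first suspect is the toluene. The beads hold dots in a film of oily crude that stays separate from the loading solvent, and toluene helps those liquids mix, so even a little could let dots escape. Next is the extra shell precursor, which adds ligands and solvent that can change that film or overload the beads with oil, even if the dot surfaces are alike.

The measurement could contribute too. Leftover precursors and byproducts can absorb at 350 nm, and haze scatters there, so removing them looks like losing dots. Compare full spectra of clear feed and product in the same solvent, and recalculate near the first absorption feature.

The quickest check is to put the flowthrough and washes under a UV lamp. A strong glow means dots escaped, while a glowing bed means they need more eluent or a longer soak. If both are dark, suspect the absorbance estimate.

Then run the twenty minute batch with the same proportion of toluene, and the hour batch without any, warming it gently for pipetting. Match the loads by absorbance. If the loss follows the toluene, omit it in future, or evaporate it from material already thinned. If the hour batch still breaks through, halve the load and raise the antisolvent ratio, using one that leaves the oil undissolved, such as methanol. I would only pursue a surface explanation if the gap survived with both batches in matched solvent and ligand mixtures.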